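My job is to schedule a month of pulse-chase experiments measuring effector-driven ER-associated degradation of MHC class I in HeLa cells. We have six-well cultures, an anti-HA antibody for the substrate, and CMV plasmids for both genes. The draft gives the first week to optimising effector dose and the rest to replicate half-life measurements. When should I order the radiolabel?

The calendar assumes that one strongly expressed component can be left alone while I adjust the other. But once a protein is in large excess, the readout may stop responding to its regulators. Pharmacologists see this with the receptor P2Y1: abundant copies recruit their partner arrestin spontaneously, leaving little for a drug to add until receptor expression is lowered.

For me, the component left high is class I, and the effector is like the drug. I could spend a week on a nearly flat dose curve, then use up the label measuring half-lives that are much too long.

In HeLa, class I made from CMV can stay largely stable even though the effector is plentiful and binds it. The endogenous degradation machinery probably saturates, so the substrate has to come first in my schedule. I'll begin by moving it under the weaker SFFV U3 promoter. Next comes a titration from 50 to 500 ng per well at constant total DNA, looking for a quantifiable level below which the fraction remaining no longer falls. Effector tuning follows that, and I'll order the label to arrive when both levels are fixed.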